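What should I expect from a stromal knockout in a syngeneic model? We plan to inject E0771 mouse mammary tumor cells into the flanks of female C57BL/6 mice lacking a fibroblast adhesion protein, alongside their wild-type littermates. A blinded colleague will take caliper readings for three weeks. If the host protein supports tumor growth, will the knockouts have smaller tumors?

Best answer: Background mismatch is the usual objection to knockout comparisons, but your littermate controls cover that.

I would look harder at asking a general question about the host in a single tissue. Tissues offer a graft different surroundings, and something it depends on in one may be dispensable in another. Your protein could matter in the mammary gland while the flank curves overlap, and you would drop a real contributor to growth.

So the tumors might be smaller, but they needn't be. With human MDA-MB-231 cells in SCID mice, losing host integrin α11 slows fat pad tumors without a detectable subcutaneous effect, though the subcutaneous evidence is thin. Simply moving to the fat pad is no guarantee, because differences among Rag1-null strains can show only subcutaneously with that same line. Whether E0771 behaves like this needs checking.

Since implantation site can decide whether a host effect is visible, use both. Randomize each genotype to flank or fourth fat pad, keeping age, dose and cell preparation the same. Leave out Matrigel unless engraftment requires it, as added matrix might conceal a stromal defect. Compare before tumors ulcerate, test the genotype-by-site interaction, and give a knockout to wild-type volume ratio with a confidence interval for each site. If one shows nothing, write "no detectable effect at this site".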